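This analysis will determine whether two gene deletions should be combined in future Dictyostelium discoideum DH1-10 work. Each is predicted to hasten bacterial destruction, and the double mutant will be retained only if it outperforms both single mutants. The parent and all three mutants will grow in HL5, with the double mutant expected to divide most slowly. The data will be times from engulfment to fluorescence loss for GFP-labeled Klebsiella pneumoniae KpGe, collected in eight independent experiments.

All lines will be harvested at one recorded density. In HL5, DH1-10 at 2–5 × 10⁶/mL shows a KpGe fluorescence half-life near 15 minutes, against a few expected when sparse, probably because of dense growth. Unequal cultures could thus fake an added benefit, while a fast baseline could conceal one.

We will first time the parent at 7 × 10⁵ and 3 × 10⁶/mL, choosing dense cultures only if they alone are slow and uptake holds. Otherwise we will stay sparse, trying closer frames if needed. We will retain the double mutant if its fluorescence survival is reliably shorter than both singles'.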